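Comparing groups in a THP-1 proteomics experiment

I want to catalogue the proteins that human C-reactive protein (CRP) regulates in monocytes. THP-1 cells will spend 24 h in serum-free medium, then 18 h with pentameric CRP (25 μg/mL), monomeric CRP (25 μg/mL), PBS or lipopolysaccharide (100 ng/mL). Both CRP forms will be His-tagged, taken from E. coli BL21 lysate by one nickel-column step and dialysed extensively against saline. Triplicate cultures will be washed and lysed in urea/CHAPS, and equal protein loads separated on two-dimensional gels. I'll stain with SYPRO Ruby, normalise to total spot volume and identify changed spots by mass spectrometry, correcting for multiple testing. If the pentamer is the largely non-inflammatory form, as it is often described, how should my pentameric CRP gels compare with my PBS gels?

Lysing E. coli releases large amounts of lipopolysaccharide (LPS), and some routinely accompanies His-tagged proteins through a single nickel column. Dialysis does not remove it, because LPS binds proteins and forms aggregates far larger than the membrane's pores. THP-1 cells detect it through TLR4, so both of your CRP treatments will really be CRP plus an unknown dose of endotoxin and other bacterial products, such as lipoproteins that activate TLR2.

The amounts matter here. At 25 μg/mL CRP, contamination of just 0.1% by mass delivers 25 ng/mL LPS, and 0.4% equals your positive control. Serum-free medium lowers sensitivity by removing LPS-binding protein and soluble CD14, but if your LPS control works, contamination on that scale is likely to act too. The PBS group receives none of it.

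**Your pentameric CRP gels will therefore probably differ from the PBS gels and partly resemble the LPS gels, even if the pentamer itself is inert.** Expect overlapping changes in abundant stress, metabolic and cytoskeletal proteins. Replication and correction for multiple testing will not help, because these would be real, reproducible responses to the contaminant. Nor can you simply subtract the LPS spots, since CRP could regulate some of the same proteins. The monomer comparison is also affected, as the two preparations may carry different amounts.

Before running the gels, obtain CRP from human fluids or mammalian expression, confirm that it is pentameric and azide-free, and make the monomer from that same stock. Measure endotoxin in both, aiming for less than roughly 0.1 EU/mL in the culture. If you must use bacterial material, add an endotoxin-removal step, retest it, and include a mock purification from empty-vector BL21. Polymyxin B is a useful supporting control, although it will not neutralise lipoproteins. With clean protein, a largely non-inflammatory pentamer should give gels close to those for PBS.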